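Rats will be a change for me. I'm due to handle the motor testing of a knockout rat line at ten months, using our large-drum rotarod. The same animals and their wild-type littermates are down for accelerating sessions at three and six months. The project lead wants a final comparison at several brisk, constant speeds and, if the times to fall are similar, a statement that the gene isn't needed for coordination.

That statement asks a lot of a null from animals on their third round of rod testing. I know of a mouse line where it would be wrong. Pgc1α SINE knockouts on C57BL/6J, once experienced, last as long as equally practised controls at each fixed speed, but an unfamiliar reversing rod uncovers a deficit. It's unproven that rats, or even other mouse lines, do the same. Still, the mouse procedure is my best starting point, provided I check that it suits rats.

I'll begin by tabulating every rat's earlier sessions, with age, program and trial count. I won't treat four months without testing as a clean slate.

Next I'll try the mouse settings on a few spare wild-type rats: 10 rpm, direction reversed about every 15 seconds, for up to 5 minutes. A wider drum has a faster surface at the same rpm, so I need to see that healthy rats find it hard but manageable. If they all drop at once or all last the full time, I'll adjust the speed and then lock it. The study animals stay out of this pilot, because the task has to be new to them.

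At ten months I'll run the constant speeds as requested and repeat the accelerating program they know.

Then comes the part that matters most. Within the same few days, every study rat gets two reversal trials, scored blind, and I compare times to fall between genotypes. Having the familiar results at the same age will tell me whether the choice of task matters in this line.

If reversal alone shows a gap, I'll describe a task-dependent impairment. I won't put it down to learned compensation, which is only a candidate explanation even in the mice.

I'll tell the lead now that any null will go out with the training record, and that I'll describe coordination as normal only if the knockouts also keep up on the new task.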